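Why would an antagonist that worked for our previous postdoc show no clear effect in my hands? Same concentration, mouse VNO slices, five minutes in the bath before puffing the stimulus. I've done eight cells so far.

My first suspicion is that the puff washes the antagonist away. Unless the stimulus pipette also contains it, you replace the solution around the knobs with drug-free saline just as the stimulus arrives. Ask whether the postdoc included it in both, and try that first. This matters most for a rapidly reversible blocker.

If you already do that, I'd consider these, in order:

- The stock may have degraded or precipitated. Make it fresh, check the salt form and dilution, and keep DMSO at or below 0.1% and matched in controls.
- Five minutes may include considerable tubing delay and bath exchange, and hydrophobic drugs stick to plastic. Time the arrival with dye, then allow ten minutes of actual exposure.
- Your stimulus may be stronger. A different urine batch, closer pipette or higher pressure can overcome a competitive antagonist, so use a roughly half-maximal stimulus.
- You may be measuring a different component. A chloride channel blocker, for example, can do little if your internal solution or holding potential minimises chloride current. Compare recipes and recording modes, and puff saline alone to exclude a mechanical artefact.

Eight cells should reveal a near-complete block, but could easily hide a 20–30% reduction if responses vary. Plot each cell's drug response relative to its own baseline, and see whether the confidence interval excludes the postdoc's effect.

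For the next attempt, use fresh drug in both bath and puff. Record three stable control responses about two minutes apart, three in drug and then washout, with vehicle runs interleaved to measure rundown. A multibarrel applicator avoids moving the pipette between conditions. Use a new slice after each exposure.

If that fails, test the stock on a known target response. If it works there, try a threefold higher concentration and revisit the original traces, since rundown without recovery on washout can look just like block.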